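A target that a reagent cannot reach looks like a target that isn't there. Today's reading offered two possible examples. In whole mouse embryos, weak facial RNA can escape staining, perhaps because dense tissue impedes the probe. Sections reveal it earlier, and bright staining elsewhere in the embryo gives no warning.

In proteomics, protein clumped on beads gives fewer identifications after cool overnight digestion than after a quick hot method, possibly because the clumps stay inaccessible. The recovered fragments nevertheless look thoroughly cut. In both, the reassuring check covers only what was reached.

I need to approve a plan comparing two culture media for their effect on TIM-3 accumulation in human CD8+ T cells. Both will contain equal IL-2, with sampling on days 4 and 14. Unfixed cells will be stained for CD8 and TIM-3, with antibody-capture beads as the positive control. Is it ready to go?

Here too, we would infer contents without opening the container, and so miss whatever it shelters. The cell membrane is my dense tissue, and the control beads are my bright patch of embryo, showing only that exposed sites get labelled. I could credit a medium with reducing TIM-3 while its cells were filling with it.

The plan needs a second measurement. Late effectors in IL-2 keep much of their TIM-3 inside, so surface levels can go down as totals go up. For each medium and day, I will request two surface-stained aliquots, both fixed for 15 minutes in 2% paraformaldehyde, permeabilised and blocked. One gets the same conjugate again, titrated against negative cells, and the other gets buffer. We will compare surface and total fold changes separately, with lysates from every harvest to validate the totals.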